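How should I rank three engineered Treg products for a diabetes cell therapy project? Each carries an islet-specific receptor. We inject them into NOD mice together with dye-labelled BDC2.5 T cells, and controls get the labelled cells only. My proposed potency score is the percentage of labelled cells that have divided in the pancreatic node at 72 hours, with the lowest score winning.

That score could reject your best product. Besides slowing division, antigen-specific Tregs seem to delay the departure of divided cells, which can make a well-suppressed node look highly proliferative.

Compare products and controls on successive days, say 3 through 5, measuring absolute responder numbers and dye dilution in pancreatic node, spleen and pancreas. Favour products that reduce dilution and numbers across sites without increasing apoptosis. A full node with few cells downstream suggests retention. Evidence for this is limited to one infection model, so first follow responders alone to find when they leave the node in your mice.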